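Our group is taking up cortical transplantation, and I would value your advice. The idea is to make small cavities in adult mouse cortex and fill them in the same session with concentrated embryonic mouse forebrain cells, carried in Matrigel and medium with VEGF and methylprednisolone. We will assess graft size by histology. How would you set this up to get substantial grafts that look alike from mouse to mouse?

The choice to get right is the dilution, and I would begin with one volume of Matrigel in four of medium. It is tempting to use more for support, yet 1:2 and 1:3 vary more in graft size and frequently leave gaps against the host. Don't overshoot either, since 1:5, like 1:3, yields smaller grafts than 1:4. It remains an open question whether the improved fill reflects a softer gel or more uniform delivery.

For a workable routine, suspend the cells cold at roughly 500,000 per µL. Fill the cavity after bleeding ends, add about 0.5 µL as the tissue takes up fluid, and wait 10–30 minutes before sealing.

Experience with the ratio is mixed across laboratories, so make your first surgeries a comparison with whatever mix you would otherwise use. Give each to several mice with identical lot, density, volume and handling. Have a blinded colleague assess area, gaps and animal-to-animal spread two weeks later. Adopt 1:4 as your standard unless the alternative proves at least as good.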